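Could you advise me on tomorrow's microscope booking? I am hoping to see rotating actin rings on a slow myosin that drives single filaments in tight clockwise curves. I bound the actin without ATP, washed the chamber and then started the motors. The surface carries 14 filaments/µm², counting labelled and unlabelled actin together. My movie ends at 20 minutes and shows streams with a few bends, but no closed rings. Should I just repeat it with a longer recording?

Calling this motor unable to make rings after 20 minutes would be premature, because a slow myosin can need 60–90 minutes. Waiting is a poor remedy when the surface is crowded, at roughly 40 filaments/µm² or more, since crowding seems to hold filaments in streams. Your total of 14 is already close to the recommended 15, so go ahead with the same loading. Record for at least 90 minutes from ATP addition, space the exposures to limit bleaching, and look for rings that stay in place and turn clockwise.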